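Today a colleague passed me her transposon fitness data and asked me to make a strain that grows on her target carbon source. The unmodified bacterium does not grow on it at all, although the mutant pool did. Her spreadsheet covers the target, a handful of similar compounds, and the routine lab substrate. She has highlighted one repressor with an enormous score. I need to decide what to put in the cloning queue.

What does that score actually promise? It says that the mutant outgrew neighbors that were going nowhere. A clean deletion might still barely grow, especially if a second repressor keeps another stretch of the pathway off. With one insertion per cell, her screen could never have tested the pair.

So I will read further down, marking every regulator above 1 in fitness and 4 in t-score on the target. A convincing partner would jump on a similar compound and stay quiet on the routine substrate. It would also sit beside catabolic genes that score negatively where it scores positively, ideally genes for steps that the highlighted repressor does not control.

Three in-frame deletion strains go into the queue together: each single and the double. I am tempted to try the singles first, but a blank result from the partner would not tell me whether it helps in combination.

I cannot count on this, since the precedent is slight and the enzymes must already be there. Replicated curves against wild type on all her compounds will settle it. If one deletion gives equally good lag, rate, and final density, I will hand her that one.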